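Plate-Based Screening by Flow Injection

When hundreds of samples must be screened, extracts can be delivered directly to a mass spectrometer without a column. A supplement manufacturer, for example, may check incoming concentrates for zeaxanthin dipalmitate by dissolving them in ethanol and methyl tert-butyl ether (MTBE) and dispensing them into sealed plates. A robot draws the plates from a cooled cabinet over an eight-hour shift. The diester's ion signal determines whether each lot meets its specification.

Keep the waiting plates at 20 °C, and guard against oxidation with 0.1–0.2% butylated hydroxytoluene during sample preparation. A cooled cabinet acts on a well just as a chilled autosampler acts on a vial. Concentrated zeaxanthin dipalmitate appears to crystallize gradually, MTBE notwithstanding, and near 10 °C the loss may approach a tenth of the signal per hour. Good lots could fail simply because their plate was read last.

Prepare solutions just before the shift, dissolving in MTBE first and then adding twice that volume of ethanol. To verify the conditions, fill several sealed wells with the most concentrated sample, and read one immediately and another each hour. From a linear fit of signal on hours, obtain the percentage change per hour as 100 × slope / intercept.

The mechanism has not been directly demonstrated, so investigate any downward trend. A parallel fall in the liquid's absorbance at 450 nm argues against a drifting ion source. A rebound after warming and mixing supports precipitation. In that event, dilute the samples or hold them warmer, and recheck before judging any lot.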